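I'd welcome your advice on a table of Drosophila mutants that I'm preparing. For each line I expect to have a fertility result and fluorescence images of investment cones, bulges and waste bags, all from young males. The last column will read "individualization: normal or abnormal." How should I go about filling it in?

Use your images to flag lines with dispersed cones or small or absent bulges and waste bags. Leave the rest undecided, because fertility, aligned cones and large bulges can all occur where about half the cysts are abnormal. With only one such mutant known, there's no telling how many of yours might behave that way.

Any line you hope to clear needs electron microscopy next to a matched control, with a minimum of two to three testes per genotype. Find mature cysts by their central location and differentiated mitochondrial derivatives, as younger ones naturally have common cytoplasm. Read the control by identical rules, because cysts that haven't finished yet can look defective.

Check for a membrane around each of the 64 spermatids. Separately, check for retained cytoplasm, including in those properly enclosed.

Write "abnormal" wherever either fault is clearly more frequent than in the control, even for good breeders. For the other sectioned lines, write "no large defect detected" and supply the counts. Lines that pass your screen but go unsectioned get only "fertile, cones look normal."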